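An immunologist would naturally assume that mice with an overactive immune sensor have more of its product, IL-18, in the gut. Yet they can match normal littermates, probably because gut microbes induce IL-18 in both. Raising the mice without microbes can uncover the difference.

Likewise, a chemical that releases nitric oxide excites isolated snail neurons but barely shifts their voltage in intact tissue, whose own nitric oxide probably saturates the response. Stopping that production restores the effect. In both cases, removing an existing input reveals the one under study.

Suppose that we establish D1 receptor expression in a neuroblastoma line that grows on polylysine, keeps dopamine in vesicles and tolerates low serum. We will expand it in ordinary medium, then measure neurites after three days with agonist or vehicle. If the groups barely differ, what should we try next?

Stored dopamine could act as the microbes and the tissue's nitric oxide do, lifting the control until a working receptor looks idle. More agonist would then achieve little.

PC12-derived D1 cells grow neurites spontaneously despite stable selection, probably through their own dopamine. Whether this neuroblastoma does so needs testing, so see whether 10 µM SCH-23390, a D1 antagonist, shortens neurites in vehicle wells. If it does, try growing and plating fresh cells under receptor blockade with 10 µM haloperidol. Wash well a day later, and repeat the comparison with 10 µM reserpine in every well to empty the dopamine stores.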